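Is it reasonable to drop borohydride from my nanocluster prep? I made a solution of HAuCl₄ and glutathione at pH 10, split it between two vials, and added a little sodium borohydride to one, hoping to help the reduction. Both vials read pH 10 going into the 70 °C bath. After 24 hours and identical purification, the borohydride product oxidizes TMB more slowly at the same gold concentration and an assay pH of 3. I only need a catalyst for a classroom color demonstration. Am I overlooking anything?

Your reading is sound, so leave the borohydride out. Glutathione serves as both reductant and capping ligand in this heated preparation, and borohydride tends to give a less active product.

The thing to exclude before blaming an additive is a difference in acidity during growth. A mixture left near pH 2 produces clusters with only a few percent of the activity of those grown near pH 10, so an additive that shifts the pH can get credit or blame for that effect. Both of your vials entered the bath at pH 10, which removes that explanation. You also matched the gold concentrations and used a suitably acidic readout.

Carry on with the glutathione-only preparation at 70 °C for 24 hours, and purify it as you have been doing. Before the demonstration, record the initial slope at 652 nm, subtract a blank containing no clusters, and pick a dilution that turns blue at a convenient pace. One pair of vials will not pin down the size of the borohydride penalty, so repeat the pair if you want to quote a number.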